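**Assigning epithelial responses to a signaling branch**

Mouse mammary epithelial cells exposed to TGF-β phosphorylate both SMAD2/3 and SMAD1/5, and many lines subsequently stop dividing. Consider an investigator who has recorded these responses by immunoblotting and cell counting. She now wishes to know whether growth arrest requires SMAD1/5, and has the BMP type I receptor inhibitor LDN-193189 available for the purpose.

A selective block requires 1 µM LDN-193189 together with 0.125–0.25 µM SB-431542. Although the first compound suffices against BMP4, it leaves some TGF-β-induced SMAD1/5 phosphorylation, so persistent growth arrest would be inconclusive. TGFBR1 may phosphorylate SMAD1/5 docked on inhibited ACVR1, though this remains a hypothesis. Mild TGFBR1 inhibition eliminates the residue and largely preserves SMAD2 phosphorylation.

Because these concentrations rest on a few mammary lines, calibrate them locally. Sample at the phosphorylation peak, generally about one hour. Alongside unstimulated cells, test TGF-β with vehicle, each compound, the mixture, and 10 µM SB-431542, which suppresses both branches. Confirm separately that LDN-193189 blocks a BMP4 response.

Express normalized band intensities as (inhibited − unstimulated) / (TGF-β alone − unstimulated). Use the least SB-431542 that, in the mixture, gives approximately zero for phospho-SMAD1/5 and approximately one for phospho-SMAD2. Induction of ID1 and ID3 should largely disappear. A decline in JUNB induction indicates too much SB-431542. Only then assess growth, supporting the conclusion where possible by deleting SMAD1 and SMAD5.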